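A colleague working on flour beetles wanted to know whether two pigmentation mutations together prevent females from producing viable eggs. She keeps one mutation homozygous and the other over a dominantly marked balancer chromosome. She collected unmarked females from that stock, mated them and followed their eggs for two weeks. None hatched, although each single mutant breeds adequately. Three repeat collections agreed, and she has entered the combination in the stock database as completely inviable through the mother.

These repeats all arise from one balanced stock, so they share any effect of its history. In nematodes, parental balancers can alter the apparent viability of balancer-free homozygotes: mus-81; him-6 seems completely lethal from nT1 but not from hT2. That evidence is limited and may not extend to beetles. She should check by deriving females through a different balancer, preferably over the other locus, or by genotyping offspring of unbalanced heterozygotes, then rescoring hatching. Meanwhile, the entry should record no hatching from this stock and name its balancer as a possible contributor.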